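On a quick reading, I'd have said that more hydrogen sulfide from bacteria given aminooxyacetate meant faster production. Yet the drug is meant to block a producer. It probably also inhibits sulfide-consuming enzymes with the same cofactor, while other producers carry on. An inhibitor acting on both sides of a balance can give a backwards answer.

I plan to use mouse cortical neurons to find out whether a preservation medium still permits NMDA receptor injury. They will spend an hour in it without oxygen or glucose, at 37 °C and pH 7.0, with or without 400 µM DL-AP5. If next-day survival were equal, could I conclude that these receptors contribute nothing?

I'd be reading a net outcome as the action of one target, although two opposing actions can sum to zero. Death corresponds to the gas, and the NMDA receptor to the intended enzyme. The unintended target is ASIC1a, an acid-sensing channel that can kill these neurons. Unlike the bacterial sink, it is enhanced by the drug, but it too would push the readout up. I might approve a medium that permits receptor injury, though such cancellation hasn't been shown directly.

So I could report only that DL-AP5 failed to protect. Its L-isomer potentiates ASIC1a around pH 7.0, as glutamate does, and I should use 50 µM D-AP5 instead. That alone may not suffice, since even clean blockers can raise glutamate during deprivation and increase death through ASIC1a. I'll assay glutamate in the medium and run vehicle and D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit the channel. Protection appearing only with psalmotoxin would suggest a masked NMDA receptor contribution.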